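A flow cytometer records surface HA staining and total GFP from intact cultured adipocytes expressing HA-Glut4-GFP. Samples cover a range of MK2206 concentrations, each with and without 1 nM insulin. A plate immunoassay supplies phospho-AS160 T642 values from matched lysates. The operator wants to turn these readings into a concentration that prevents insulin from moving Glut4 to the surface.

HA staining scales with surface reporter and GFP with total reporter, so their background-corrected ratio, R, tracks the surface share. Insulin's effect at dose d is therefore Δ(d) = R(insulin, d) − R(no insulin, d), and the surviving fraction is Δ(d)/Δ(0). Choose the smallest dose bringing this below a preset tolerance, such as 0.10.

Phospho-T642 cannot replace R, because it can stay substantial when Δ reaches zero. Driving it to zero overshoots.

If Akt inhibition explains the block, resistant Akt2-W80A should restore Δ at that dose, so test this. Reports vary, so plot both readouts for your cells.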